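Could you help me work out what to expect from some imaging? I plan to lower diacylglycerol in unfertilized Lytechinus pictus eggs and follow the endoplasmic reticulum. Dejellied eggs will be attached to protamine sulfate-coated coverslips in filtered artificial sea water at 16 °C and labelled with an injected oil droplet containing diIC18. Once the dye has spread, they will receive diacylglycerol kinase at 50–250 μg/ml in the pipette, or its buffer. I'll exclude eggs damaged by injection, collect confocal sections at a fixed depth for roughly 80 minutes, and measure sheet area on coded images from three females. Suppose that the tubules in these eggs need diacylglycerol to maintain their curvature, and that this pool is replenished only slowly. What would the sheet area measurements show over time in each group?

The kinase converts diacylglycerol to phosphatidic acid using the egg's ATP, and once injected it can reach the cytoplasmic face of the reticulum. On your assumptions, consumption should outrun replacement, so tubules should lose curvature and give way to sheets.

If that result turned out to be misleading, my first suspect would be the oil, dye or long spell on protamine reorganizing the reticulum. However, buffer-injected eggs share all of these, along with the puncture and illumination. To spoil the comparison, those treatments would have to generate enough sheets to swamp the enzyme's effect, which you would see in the controls. A small oil droplet and 80 minutes at 16 °C are mild conditions for these eggs, so I would expect little drift.

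What the buffer cannot reveal is something peculiar to the enzyme preparation, such as contaminating calcium that activates the egg. But an injection of roughly a few percent of egg volume is heavily diluted and buffered. Activation would also usually announce itself through a raised fertilization envelope and rapid, transient fragmentation of the reticulum, which looks quite different from a progressive accumulation of sheets. I think it an unlikely source of error here.

I would therefore expect buffer-injected eggs to keep their fine network, with sheet area low and approximately flat throughout. Kinase-injected eggs should start at the same baseline and then gain sheet area at the expense of tubules, probably over tens of minutes as the enzyme spreads and depletes the pool. For comparable injection volumes, 250 μg/ml should give an earlier, steeper rise than 50 μg/ml, although the higher doses may converge on a plateau. The exact timing depends on the enzyme's activity, but with slow replenishment you should see little or no recovery within 80 minutes.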